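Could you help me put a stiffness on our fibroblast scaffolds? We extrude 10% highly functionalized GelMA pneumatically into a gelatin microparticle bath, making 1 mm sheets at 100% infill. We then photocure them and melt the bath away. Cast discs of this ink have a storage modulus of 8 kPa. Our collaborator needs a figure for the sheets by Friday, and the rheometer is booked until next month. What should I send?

A quick correction for dilution and porosity would give nearly 3 kPa, which is probably several times too high. Bath particles likely become trapped in the ink and melt out, leaving pores throughout. Full infill only describes where the nozzle travels.

Divide your cast value by 15–20 instead. Send "roughly 0.5 kPa, an order-of-magnitude estimate, possibly lower." The factor rests on narrow evidence, so check it when the rheometer is free.

1. Make three independent print batches with castings from the same ink, and record extrusion pressure. Expect the prints to vary more.
2. After bath removal, test 8 mm punches of both between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.
3. Soak spare samples for a day at 37 °C in your culture medium, then divide wet mass by freeze-dried mass. Roughly doubled swelling in prints is consistent with severe softening.
4. Replace the planning factor with your measured ratio.

Measure again during culture, since vigorous cell growth may soften the sheets further.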